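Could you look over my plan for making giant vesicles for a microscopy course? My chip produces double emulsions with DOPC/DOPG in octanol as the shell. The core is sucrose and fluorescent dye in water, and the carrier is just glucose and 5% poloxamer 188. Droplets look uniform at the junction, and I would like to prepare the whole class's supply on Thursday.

First, make a small, membrane-labeled batch and count the vesicles that keep their dye. Without glycerol, 5% poloxamer can rupture even perfect-looking droplets when the octanol separates. Labs see anything from routine success to almost complete loss, and nobody has established why.

If yours burst, try 0.1% w/v in the carrier and count again. Should oil then stay attached in your salt-free solutions, try confined flow near 1 mm/s, more lipid or DOPG, or one minute at 2,000 × g. Those remedies rest on a single setup.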